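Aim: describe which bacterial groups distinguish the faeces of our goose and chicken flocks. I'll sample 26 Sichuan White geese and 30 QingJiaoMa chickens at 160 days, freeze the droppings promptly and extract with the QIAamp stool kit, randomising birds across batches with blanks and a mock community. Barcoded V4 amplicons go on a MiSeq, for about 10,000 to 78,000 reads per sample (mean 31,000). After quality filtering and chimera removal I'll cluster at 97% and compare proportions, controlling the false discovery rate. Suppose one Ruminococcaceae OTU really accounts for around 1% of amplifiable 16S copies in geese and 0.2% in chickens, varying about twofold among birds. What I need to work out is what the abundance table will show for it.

The expected count is the OTU's proportion multiplied by the sample's depth. At the mean of 31,000 reads, that gives about 310 reads in a goose and 62 in a chicken. At 10,000 reads, it gives about 100 and 20.

Could the shallowest libraries miss it? Even a chicken at half the usual abundance should yield about ten reads, and the chance of drawing none is roughly one in 20,000. Losing some reads to filtering would not alter that much. Limited depth does matter for taxa near 0.01%, and for richness estimates that depend on them, but I am comparing proportions of an OTU twenty to a hundred times more abundant.

Counting noise is roughly 10% at 100 reads and 22% at 20 reads, which is small beside twofold variation among birds. Treating that variation as one standard deviation on a log2 scale, the flocks differ by 2.3 units with a standard error of about 0.27. A difference of eight or so standard errors should comfortably survive false discovery correction.

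The table will show the OTU in essentially every bird, mostly at 0.5–2% in geese and 0.1–0.4% in chickens, with occasional overlap between individuals. It will come out as clearly enriched in geese, at about five times its relative abundance in chickens.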